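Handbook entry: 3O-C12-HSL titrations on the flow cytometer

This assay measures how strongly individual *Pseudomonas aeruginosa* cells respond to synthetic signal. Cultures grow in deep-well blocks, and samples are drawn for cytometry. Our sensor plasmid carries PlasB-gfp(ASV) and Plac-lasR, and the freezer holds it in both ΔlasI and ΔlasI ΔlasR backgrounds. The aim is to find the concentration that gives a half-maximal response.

1. Choose ΔlasI with chromosomal lasR intact, because Plac-lasR may supply no detectable activity. Use the double mutant only after demonstrating complementation.
2. Start uninduced and sample for at least six hours. GFP(ASV) can have a half-life near six hours, so it plateaus slowly and resets more slowly still.
3. Pilot log-spaced doses from 1 nM to at least 10 µM, plus solvent alone, because 1 µM may not saturate. Confirm a plateau, then add doses around the midpoint.
4. Check each new strain this way, since results differ between labs.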